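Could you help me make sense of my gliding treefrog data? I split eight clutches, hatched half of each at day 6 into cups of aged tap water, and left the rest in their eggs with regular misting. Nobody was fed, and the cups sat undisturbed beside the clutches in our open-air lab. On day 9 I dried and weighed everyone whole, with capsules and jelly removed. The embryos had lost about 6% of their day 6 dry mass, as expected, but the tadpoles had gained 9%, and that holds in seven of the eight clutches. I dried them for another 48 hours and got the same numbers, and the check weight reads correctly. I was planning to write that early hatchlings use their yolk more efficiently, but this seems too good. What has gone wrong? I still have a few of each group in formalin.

My best bet is that your tadpoles have been eating. Even perfect yolk conversion can't increase whole-animal dry mass, since the yolk was already included, so material came from outside. Undisturbed cups in an open-air lab collect algae, microbial film, pollen and dust, which hatchlings may be grazing by day 9, even if the water looks clean. Both new tissue and gut contents would count in your weights.

Open the guts of your formalin specimens and examine a smear under a compound scope. Green or brown material, algal cells or grit in the tadpoles, with only yolk in the embryos, would confirm ingestion, though not how much growth it supplied. Look for feces in the vent tube too.

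If the guts are clean, consider minerals taken up from the tap water, though I doubt they explain the whole gap. Ash any remaining dried samples at 500 °C for about four hours, and see whether the gain disappears in ash-free mass. Also check that both groups were compared with the same day 6 baseline, since a separate, lighter one could create a gain.

Next time, use covered cups of filtered water, change cups and water daily, and keep a few cups the old way for comparison. Assign siblings randomly, rinse everyone briefly in distilled water, and weigh yolk and body separately each day from 6 to 9, excluding gut contents. Check guts in both groups each time, and calculate efficiency only from samples taken before foreign material appears.

Leave out the efficiency claim for now, because it needs tissue gained per unit of yolk used in animals that haven't fed.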